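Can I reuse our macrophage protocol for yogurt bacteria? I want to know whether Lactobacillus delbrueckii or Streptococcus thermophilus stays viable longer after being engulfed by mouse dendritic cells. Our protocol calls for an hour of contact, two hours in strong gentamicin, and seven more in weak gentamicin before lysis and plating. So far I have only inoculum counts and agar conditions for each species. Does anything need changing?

Leave the gentamicin out of those last seven hours. Dendritic cells, like macrophages, continually drink their medium, so a weak aminoglycoside dose may reach the bacteria you mean to count. Your ranking could then reflect which species tolerates gentamicin better.

Run killing curves in your cell medium and pick the lowest concentration that eliminates both species in one to two hours. After that treatment, give three warm washes, lyse some wells for a starting count, and move the others into completely antibiotic-free medium. Seven hours later, check the cells, wash and lyse. Survival is final colony-forming units (CFU) divided by starting CFU.

The weak dose was there to stop growth outside the cells, so measure that growth by plating supernatant after the washes, along the way, and at the end. It should contain few CFU per well compared with the lysate. If it contains many, tighten the kill and washing, refresh the medium, or shorten the run.

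The evidence doesn't tell us how large the bias is in your system. Parallel wells with and without weak gentamicin will show you.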